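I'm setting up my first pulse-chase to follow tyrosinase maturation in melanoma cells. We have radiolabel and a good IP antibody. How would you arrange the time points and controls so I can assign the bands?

I'd pulse for 15 minutes and chase for 0, 0.5, 1, 2 and 4 hours, using one 60 mm dish per point. Starve for 30 minutes in methionine- and cysteine-free medium with dialyzed serum, label at 100 to 200 µCi/mL, then chase with about 2 mM of each unlabeled amino acid.

Split each IP into mock and Endo H digests, adding PNGase F at 0 and 2 hours, and run 8% gels. The ER precursor runs near 70 kDa and drops to around 60 with Endo H. The Golgi-processed form appears later as a broad band around 75 to 80 kDa. Expect it to shift a little with Endo H, since some glycans stay sensitive. PNGase F should collapse both to about the same position.

Include a nonimmune IgG IP and a tyrosinase-negative line such as HeLa to identify background. A 2-hour chase with 5 µg/mL kifunensine, present from an hour before labeling, should prevent the complex form and confirm that assignment.

Check your line by Endo H and western first, because amelanotic melanomas often retain and degrade tyrosinase, and some barely express it. If the precursor fades without maturing, add a 20 µM MG132 dish and compare with pigmented cells such as MNT-1. If labeling is faint, pulse for 30 minutes.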